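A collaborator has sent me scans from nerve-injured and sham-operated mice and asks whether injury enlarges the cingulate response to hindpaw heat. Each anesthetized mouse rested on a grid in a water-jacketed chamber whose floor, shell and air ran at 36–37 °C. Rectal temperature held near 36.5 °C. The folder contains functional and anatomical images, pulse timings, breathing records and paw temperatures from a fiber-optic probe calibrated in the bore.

Water heating in a pain experiment makes me ask how the heat reached the animal. Trouble arises when a floor alone holds up core temperature in cooler air. The contact then exceeds core by about (heat loss − metabolic heat) / (contact area × conductance per unit area). With a large deficit and little contact, skin over the pipes can meet 44–47 °C while the back is only about 35 °C. For that kind of rig I would ask for interface measurements and, above about 39 °C, a warmer enclosure.

Here the mice lay on a grid, and floor, shell and air were all at 36–37 °C. There was little deficit to replace, and no part of the chamber approached the 40–42 °C at which heat nociceptors begin firing. I have no reason to request another session or add a caveat about belly heating. The standard analysis will do.

1. I will review breathing, rectal temperature and image quality, applying the same exclusion rules to both groups before looking at activation.
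2. I will confirm from the paw probe that both groups received the same stimulus, and report that temperature, since skin can run cooler than the thermode setting.
3. I will correct for motion, register the functional images to the anatomy and an atlas, and smooth all scans identically.
4. I will model each run using the pulse timings and a hemodynamic response suited to mice, including motion and drift terms.
5. I will extract estimates from a cingulate region defined in advance and average across runs, giving one value per mouse.
6. I will compare injured and sham animals with Welch's t-test and give the difference with its confidence interval.

My reply will describe the chamber and anesthetic as routine methods and interpret the result as the effect of injury on the heat-evoked BOLD response under that anesthetic.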